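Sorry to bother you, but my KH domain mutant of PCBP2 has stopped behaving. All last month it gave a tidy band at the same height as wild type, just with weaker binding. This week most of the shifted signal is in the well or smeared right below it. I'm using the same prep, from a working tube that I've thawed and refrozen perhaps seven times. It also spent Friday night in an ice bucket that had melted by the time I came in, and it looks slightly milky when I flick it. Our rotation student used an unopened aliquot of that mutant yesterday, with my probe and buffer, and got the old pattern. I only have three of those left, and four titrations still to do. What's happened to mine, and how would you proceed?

Your working tube has almost certainly aggregated after the repeated thawing and warm night. The milkiness and signal in the well both fit, and the student's result clears your probe, buffer and frozen stock. Discard the tube, since even its supernatant would give unreliable affinities.

- Thaw one good aliquot on ice, spin it cold at top speed for 10 minutes, and measure the supernatant's concentration.
- Run as many of the four titrations as you can that day, with wild type alongside.
- Snap-freeze the rest undiluted in single-use portions of at least 5 to 10 µL in low-binding tubes, and store them at -80 °C.

That could leave two aliquots in reserve. Repeat any titrations from the old tube's last few thaws, because losing active protein would exaggerate the mutant's binding defect.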